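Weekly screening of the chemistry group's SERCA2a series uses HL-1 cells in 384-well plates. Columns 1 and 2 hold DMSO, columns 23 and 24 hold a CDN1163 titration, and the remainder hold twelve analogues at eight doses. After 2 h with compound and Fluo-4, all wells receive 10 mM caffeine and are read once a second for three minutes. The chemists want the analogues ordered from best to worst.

The CDN1163 columns need care, because this control can prolong decay to tens of seconds, which SERCA activation alone need not do.

1. Express baseline-subtracted peaks as percentages of the plate's DMSO mean, because slow clearance may inflate CDN1163's peak.
2. Measure every well's time from peak to halfway back to baseline, since analogues might also impair clearance.
3. Set aside doses taking over twice as long as DMSO, because their amplitudes are confounded. Tune this unvalidated limit to your replicates.
4. Order analogues by their remaining amplitudes, keeping CDN1163 as a responsiveness check.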